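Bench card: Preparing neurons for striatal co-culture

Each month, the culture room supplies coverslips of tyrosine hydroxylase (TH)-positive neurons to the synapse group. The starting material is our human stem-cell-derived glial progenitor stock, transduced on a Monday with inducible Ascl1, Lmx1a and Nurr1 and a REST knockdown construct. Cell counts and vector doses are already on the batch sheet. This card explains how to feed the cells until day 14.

1. Maintain 2 µg/mL doxycycline from Tuesday onward to keep the factors on.
2. On day 3, replace glial medium with B27/Neurobasal containing GDNF, NT-3, LM22A-4 and dibutyryl-cAMP for trophic support.
3. Add no SMAD inhibitors, no valproate and especially no CHIR99021. The familiar NDiff227 recipe containing them gives roughly tenfold lower TH efficiency.
4. Verify the gain on your line by counting TH cells, because replication is limited and TAU hides the difference.
5. Never use this card for fibroblasts, which benefit from CHIR99021 and prefer N2 in DMEM/F12:Neurobasal.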